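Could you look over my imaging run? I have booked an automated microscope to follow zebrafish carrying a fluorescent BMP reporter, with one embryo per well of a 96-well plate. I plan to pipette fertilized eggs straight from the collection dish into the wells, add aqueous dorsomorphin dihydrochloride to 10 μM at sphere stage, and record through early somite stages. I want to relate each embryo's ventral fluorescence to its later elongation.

Take the chorions off before loading the plate. Leaving them on reportedly weakens this treatment greatly, so both readouts could understate BMP's role. Around 3 hours, treat all embryos with 0.5 mg/mL pronase, stopping as the first chorions crumple, and wash three times in E3. Move them submerged, using fire-polished glass, into wells thinly coated with agarose. Add drug or water at sphere, and expect moderate dorsalization with the drug. The evidence is a single laboratory's unquantified observation, so reserve some drug and water wells for intact siblings to check it.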